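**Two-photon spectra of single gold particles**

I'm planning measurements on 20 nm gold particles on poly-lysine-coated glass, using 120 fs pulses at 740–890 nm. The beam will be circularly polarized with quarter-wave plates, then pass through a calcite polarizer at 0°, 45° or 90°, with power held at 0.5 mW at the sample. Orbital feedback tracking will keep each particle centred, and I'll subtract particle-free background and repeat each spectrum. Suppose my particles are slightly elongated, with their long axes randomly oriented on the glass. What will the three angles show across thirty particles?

Turning the polarizer could in principle change the excitation strength, but circular input transmits equally at every angle, and holding 0.5 mW at the sample removes any residual imbalance. Differences will therefore reflect the particles, which respond most strongly to light polarized along their long axes. Two-photon excitation amplifies even slight anisotropy because it scales with the fourth power of the local field.

Most particles will show reproducible brightness differences, with broadly similar spectral shapes, and will be brightest at the setting nearest their long axis. The preferred angle will vary between particles, so averaged over all thirty, the three angles will give roughly equal signals.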